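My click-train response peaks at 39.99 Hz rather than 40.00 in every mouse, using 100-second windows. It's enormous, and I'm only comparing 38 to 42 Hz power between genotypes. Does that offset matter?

No, it doesn't matter. With 100-second windows, 0.01 Hz is a single frequency bin, and your 38 to 42 Hz band captures the peak either way. The same offset in every mouse points to something technical, usually a small mismatch between the stimulus and recording clocks, a rounded click interval or sampling rate, or a frequency axis that's off by one bin. All of these affect both genotypes equally, so go ahead with the comparison.

If you later measure phase locking, cut epochs from recorded triggers, since a real 0.01 Hz offset drifts a full cycle in 100 seconds.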